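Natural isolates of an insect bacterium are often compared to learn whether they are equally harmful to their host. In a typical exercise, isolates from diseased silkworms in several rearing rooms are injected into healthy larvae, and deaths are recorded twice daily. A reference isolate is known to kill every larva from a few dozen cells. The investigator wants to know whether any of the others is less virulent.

Most people would give every isolate that small, reliably fatal dose. Yet it may saturate the assay, letting mildly weaker isolates match the reference even while very weak ones stand out. Judge a dose by the survivors it leaves. Dilute the reference in threefold steps until 5–10% of larvae live, then compare all isolates at that dose and at three times it, using matched plate counts, longer observation and log-rank tests. The right dose must be found for each system. Agreement under fully lethal conditions alone does not establish equal virulence.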